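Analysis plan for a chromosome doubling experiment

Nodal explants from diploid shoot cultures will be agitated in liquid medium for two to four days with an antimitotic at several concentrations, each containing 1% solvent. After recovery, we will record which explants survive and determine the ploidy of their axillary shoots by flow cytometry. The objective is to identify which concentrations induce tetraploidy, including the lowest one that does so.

Most people would first divide tetraploids by explants and call any concentration with a nonzero yield effective. However, agitation in liquid with solvent can generate polyploids by itself, making an ineffective low dose appear to work. How often this happens is poorly known, so we will measure it.

Every genotype will have a simultaneous solvent-only group, equal in size to a treatment group and identical in agitation, duration and subculturing. We will aim for at least 60 survivors per group, because zero polyploids in n shoots leaves an upper 95% limit near 3/n. Untreated stock will be checked for mixoploidy.

Controls will be screened for ploidy as well as survival. In all groups, one shoot per survivor will be classed as diploid, tetraploid, mixoploid or octoploid.

The primary outcome is treated minus control tetraploid yield, per initial explant and per survivor, with confidence intervals and Fisher's exact test. Mortality will be analyzed similarly. A concentration counts as effective only if it clearly exceeds the control, with an upward dose trend as supporting evidence. Otherwise its effect remains undemonstrated.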